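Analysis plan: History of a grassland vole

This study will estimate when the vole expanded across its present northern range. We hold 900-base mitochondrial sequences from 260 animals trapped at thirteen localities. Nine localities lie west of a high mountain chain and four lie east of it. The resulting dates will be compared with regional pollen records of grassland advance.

A passed fit test will not suffice for dating, because the single spatial expansion model can pass while τ reflects only the stronger of two nonzero mismatch peaks.

Our primary check will be observed-versus-expected plots for polymorphic localities with at least ten sequences, alongside separate western and eastern pools. Pooled peaks must recur within localities to count. One consistent, adequately fitted peak will be reported as τ with bootstrap limits.

Two recurring peaks, or two clusters of τ, will rule out averaging and trigger spatial coalescent simulations of single and successive expansions. These will match our sampling, with timing taken from the peaks. We will assess the mean, 95% envelope and run-to-run variation of 1,000 replicates per scenario. Significant neutrality tests will not be required.

Supported peaks will be dated in years as mode × g/(2μ × 900), with g the generation time in years and μ the per-site, per-generation rate. Ranges will cover localities and plausible rates. Since this procedure has thin support, double dates will remain tentative until haplotype maps and nuclear data address secondary contact and ancient subdivision.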